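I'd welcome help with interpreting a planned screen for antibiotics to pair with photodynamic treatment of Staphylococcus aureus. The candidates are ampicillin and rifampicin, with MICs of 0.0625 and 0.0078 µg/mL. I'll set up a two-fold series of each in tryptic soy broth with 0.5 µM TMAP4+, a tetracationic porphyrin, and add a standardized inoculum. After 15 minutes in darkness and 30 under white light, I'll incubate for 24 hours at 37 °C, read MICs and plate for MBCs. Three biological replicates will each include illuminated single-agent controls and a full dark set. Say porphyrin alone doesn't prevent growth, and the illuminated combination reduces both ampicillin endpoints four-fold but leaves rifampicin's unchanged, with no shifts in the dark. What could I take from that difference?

Broth dilution assumes that the drug you add stays free and active, so it is worth asking whether an illuminated porphyrin upsets that. Both antibiotics can carry negative charge and might associate with TMAP4+. However, their MICs correspond to about 180 nM ampicillin and 10 nM rifampicin, against 500 nM porphyrin. Even complete one-to-one binding by rifampicin would occupy only about 2% of the porphyrin, and ampicillin at its shifted MIC about 9%. Actual binding in salty broth should be much weaker, and the unchanged dark MICs argue against drug sequestration. These concentrations are also far too low for appreciable collisional quenching or shading.

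The porphyrin could instead photo-oxidize rifampicin's hydroquinone, which your single-agent controls wouldn't reveal. Hiding a four-fold benefit would require losing about 75% of its activity, with matching cancellation at both endpoints. Some loss is plausible, but broth consumes oxidants and rifampicin quinone remains antibacterial, so this is the less likely explanation. You can check by illuminating drug and porphyrin together before inoculating.

The method also assumes a comparable starting population. Porphyrin alone could kill many cells and still give a turbid well the next day, and a smaller inoculum can favor a β-lactam. Your low ampicillin MIC argues against substantial penicillinase activity, though, so a four-fold shift from this alone is unlikely. A count immediately after illumination would size it and give you the right MBC baseline.

I would take the result as light-dependent potentiation of ampicillin, lowering its MIC to about 0.016 µg/mL, with no detectable benefit for rifampicin under these conditions. That fits photodamage to the envelope compounding inhibition of wall synthesis, while rifampicin already reaches its internal target readily. The screen doesn't prove that mechanism or formal synergy, but it justifies taking ampicillin forward into a checkerboard or time-kill assay.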